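Near-infrared probes are meant to track oxygen in working muscle. Matching readings at short and long detector distances seem to exclude interference from overlying fat. However, both sample that fat, so both probably understate the drop in oxygen. Observations exposed to one distortion cannot vouch for each other.

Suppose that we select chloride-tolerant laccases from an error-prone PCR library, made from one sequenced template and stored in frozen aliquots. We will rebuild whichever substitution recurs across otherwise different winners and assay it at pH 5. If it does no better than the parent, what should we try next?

The evidence for that substitution would all have one origin, so match the parts.

| Muscle probe | Laccase screen |
|---|---|
| Two distances | Several winners |
| Fat in both paths | Ancestry from one library |
| Drop understated | Benefit overstated |

Sequencing more winners could simply repeat the error. A scarce template variant can become the library's majority before selection, possibly during amplification or cloning, and then appear in every winner without helping. Rereading the template won't reveal its frequency in the library.

Instead, thaw an unselected aliquot and sequence about four random clones. If they carry the substitution, regard it as probable background and turn to the changes that differ among winners. Test these individually in a purified, verified parent, and retest any failures together with the shared substitution.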